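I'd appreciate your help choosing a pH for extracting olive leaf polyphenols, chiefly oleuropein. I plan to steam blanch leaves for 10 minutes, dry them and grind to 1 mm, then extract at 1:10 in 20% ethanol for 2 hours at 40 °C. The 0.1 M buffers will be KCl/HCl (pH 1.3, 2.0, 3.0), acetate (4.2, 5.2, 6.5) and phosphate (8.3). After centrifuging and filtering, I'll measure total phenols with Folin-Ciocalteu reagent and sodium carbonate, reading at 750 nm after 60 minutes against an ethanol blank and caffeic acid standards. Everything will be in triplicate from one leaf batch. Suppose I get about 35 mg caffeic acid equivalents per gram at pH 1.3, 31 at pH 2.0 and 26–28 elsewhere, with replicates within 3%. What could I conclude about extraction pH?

Let's imagine that we choose pH 1.3 and later recover less oleuropein than expected, despite tight triplicates and a good standard curve. Working backwards, we first reach the colour reaction, which needs alkali and whose blank contains no buffer. Could carried-over acid distort it? At pH 1.3 we have roughly 0.05 M acid in a small aliquot, which is minor beside the reagent's own acid and the usual carbonate excess. Incomplete neutralisation would also lower the colour, so it doesn't explain our increase.

Next we reach what the colour measures. Folin reagent responds to reducing groups, which in oleuropein chiefly means the catechol. Acid can cleave the glucoside and ester bonds, giving aglycones and hydroxytyrosol, but these keep the catechol and still react. Acid may also release other bound phenolics. We could therefore lose oleuropein while the reading rises, and none of our controls would show it. How much loss would matter? With 35 against 31, an extra loss of about 11% would erase the advantage over pH 2.0, even if the whole gain began as oleuropein. Two hours at 40 °C is mild, so wholesale destruction is unlikely, but pH 1.3 is five times as acidic, and a modest loss combined with release of other compounds is credible.

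Finally, we reach the pH labels. KCl/HCl at pH 3.0 holds only about 1 mM acid, so 100 g of leaf per litre will pull it towards the leaf's own pH. The pH 2.0 mixture will probably rise appreciably too, so we need to measure the slurries.

We can conclude that the most acidic medium gives the most Folin-reactive material, about 13% above nominal pH 2.0 and 30% above the rest. We cannot yet call it best for intact oleuropein. To choose, we should measure oleuropein and hydroxytyrosol by HPLC in the pH 1.3, 2.0 and 4.2 extracts, bringing them promptly to about pH 4 to 5 so that hydrolysis doesn't continue during storage.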